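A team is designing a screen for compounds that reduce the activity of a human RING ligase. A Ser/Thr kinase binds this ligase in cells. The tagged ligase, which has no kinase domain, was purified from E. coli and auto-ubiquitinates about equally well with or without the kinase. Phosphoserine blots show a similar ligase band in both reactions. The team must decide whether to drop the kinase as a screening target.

**Question 1. Do these data justify dropping the kinase?**

They do not. E. coli has Ser/Thr kinases that may phosphorylate a recombinant protein enough to support its activity. If the relevant sites are already occupied, even a true activator will seem to do nothing. The team needs to remove any existing phosphate and see whether the kinase can put it back.

**Question 2. What experiment should come before the decision?**

First, dialyze the ligase against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, adding salt if solubility demands it. Keep some untreated.

Second, incubate with lambda phosphatase in its buffer plus 1 mM MnCl₂ for two hours at 30°C. Titrate until extra enzyme removes no more signal, and take a phosphatase-free mock through every step.

Third, repurify the ligase, or add orthovanadate to all samples after confirming that downstream enzymes tolerate it. Do not use heat or EDTA on this zinc-binding protein.

Fourth, incubate dephosphorylated ligase with kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂ or the kinase's preferred metal, 1 mM DTT and 0.2 mM ATP. Include a kinase-dead reaction.

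Finally, blot the untreated, mock, dephosphorylated and rephosphorylated samples, and divide phospho-signal by tag signal. Assay equal amounts for activity, checking that the kinase is not itself ubiquitinated.

**Question 3. How should the outcome guide the screen?**

Keep the kinase if signal and activity drop with phosphatase and return with active kinase. That recovery is essential, since handling damage could explain a drop alone. If activity persists after verified dephosphorylation, this assay gives no reason to target the kinase. If the signal will not fall, suspect nonspecific antibody binding or inaccessible sites and check by mass spectrometry.

Evidence for activation by the bacterial host is thin, so the team should not presume the outcome. A strict requirement needs site mapping and mutagenesis, and regulation in cells needs its own test.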